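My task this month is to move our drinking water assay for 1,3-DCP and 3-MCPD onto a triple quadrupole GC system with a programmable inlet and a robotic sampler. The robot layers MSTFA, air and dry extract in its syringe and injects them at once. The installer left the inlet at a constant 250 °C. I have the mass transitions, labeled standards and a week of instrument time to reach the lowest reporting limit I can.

A better detector cannot recover derivative that never formed. The robot still leaves the chemistry to the liner, and at 250 °C the MSTFA, with its boiling point around 130 °C, is probably gone too early.

For a baseline I will hold the inlet at 100 °C with 60 seconds splitless, expecting somewhat under half the full response. Then I will use the programming, beginning at 60 °C and rising at 2 °C/s to 250 °C with the split closed for 120 seconds. That should allow reaction first and transfer afterward, perhaps giving half for 3-MCPD and most of the 1,3-DCP.

Not every lab sees this benefit, and my liner may behave differently. I will therefore compare the ramp with constant settings from 70 to 250 °C, four injections apiece. My measure is raw area over that of an equal amount of standard silylated in a sealed vial for an hour at 70 °C. The weaker analyte's yield and precision decide. Labeled ratios cancel the effect, so I will save them for calibration.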